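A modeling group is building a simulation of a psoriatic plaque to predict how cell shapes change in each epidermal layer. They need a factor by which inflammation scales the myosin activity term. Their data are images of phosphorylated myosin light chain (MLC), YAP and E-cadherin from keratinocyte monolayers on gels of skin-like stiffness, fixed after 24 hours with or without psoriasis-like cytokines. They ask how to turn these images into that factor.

Start by treating background-corrected mean intensity as a sum, I = F + J + C, of contributions from matrix-anchored fibers, junctions and remaining cytoplasm. If treatment multiplies these by f, j and c, then

R = treated/control = (fF + jJ + cC)/(F + J + C).

Thus R transfers reliably only if the pools and their responses transfer. Monolayers emphasize fibers, whose adhesions enlarge with inflammation, plausibly explaining R above one even on soft gels. Suprabasal cells depend on junctions, which weaken, and basal cytoplasmic staining also falls in tissue. Tissue R can therefore be below one. Matching stiffness does not match these terms, so the gel factor could drive the simulation backwards. YAP entry and junction damage cannot correct it, because they accompany both outcomes.

Instead, stain treated and control reconstructed epidermis at 24 hours for phospho-Ser19 and phospho-Thr18/Ser19 MLC. Calculate R separately for each form and layer across independent cultures. This also tests the reversal, whose evidence is sparse and mechanism unproven. Use those ratios as phosphorylation inputs, and calibrate any conversion to tension mechanically.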